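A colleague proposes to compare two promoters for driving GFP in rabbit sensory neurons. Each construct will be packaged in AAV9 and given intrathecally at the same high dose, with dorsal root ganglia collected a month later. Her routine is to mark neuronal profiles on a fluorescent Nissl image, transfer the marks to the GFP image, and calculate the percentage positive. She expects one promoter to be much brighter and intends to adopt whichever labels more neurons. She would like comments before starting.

The plan should keep its Nissl outlines and gain two checks. In mouse sensory ganglia after high-dose intrathecal AAV9-GFP, some intensely green neurons lack Nissl staining, and some neurons are replaced by satellite glial nodules. It is not established whether this extends to rabbits or other promoters, so she should look in her own tissue. If bright cells went unmarked, the stronger promoter could be undersold, and transferring marks between images would never show it.

I recommend the following:

1. Choose the highest-expressing ganglia for each promoter, and image them with GFP unsaturated so that nuclei can be seen.
2. Count all marked neurons, A, and the positive ones among them, B.
3. View the channels together, and count unmarked neurons that are green, lack Nissl stain and show a nucleus, C.
4. Compare B/A with (B + C)/(A + C). If the promoter decision is unaffected, continue with Nissl alone.
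5. If it is affected, try the GFP search across every sample and present both sets of values.
6. Whatever the counts show, have hematoxylin and eosin sections scored blind for mononuclear infiltrates and nodules that replace neurons. Where there are lesions, describe transduction as a percentage of surviving neurons.

She may ask whether this is sure to give the true percentage. It is not. She can rely on the arithmetic: leaving out positive neurons lowers the percentage, and looking outside the marks shows whether visible green neurons are being omitted. She can also rely on needing separate histology, because no channel recovers a neuron that is gone. The search across all samples is only worth a try. It has not been validated as a correction, and since it retrieves only green cells, it could push the estimate too high.

I would approve the comparison with these additions, and have her pick the promoter once the recount and lesion scores are in hand.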